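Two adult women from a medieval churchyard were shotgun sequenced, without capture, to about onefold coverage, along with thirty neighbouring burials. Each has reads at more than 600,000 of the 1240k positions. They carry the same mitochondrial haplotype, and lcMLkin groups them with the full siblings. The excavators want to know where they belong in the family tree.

The answer follows from how chromosomes are transmitted. A child receives one copy of every autosome from its mother, so the two share one copy identical by descent (IBD) everywhere. Siblings receive matching copies from each parent half the time, so they share zero, one or two copies with probabilities 1/4, 1/2 and 1/4. The unshared fraction, k0, should therefore be zero or about 0.25.

Its estimate, however, comes from imperfect reads, and lcMLkin can put a mother and daughter among siblings even at this coverage. The frequency and cause are unsettled, though genotype errors can imitate unshared DNA. Meiosis supplies a better test: crossovers are few, so real sharing states come in long blocks. Look for these in every first-degree pair.

Draw one read per woman at each SNP, and let b be the mismatch rate between unrelated burials. With one copy shared, both draws hit it a quarter of the time, giving 0.75b. With two shared, they hit the same copy half the time, giving 0.5b. Sisters thus average b/4 + 0.75b/2 + 0.5b/4 = 0.75b, exactly like mother and daughter. Only position separates them, because sisters move among three levels while mother and daughter stay at one.

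Plot mismatches divided by overlapping SNPs in 1 Mb windows. Sampling n SNPs at rate p gives a standard error near sqrt(p(1−p)/n), so widen the windows until this is well below the step of 0.25b. Compare with secure pairs of both kinds at similar depth.

Since both women exceed 500,000 SNPs, also impute each separately with GLIMPSE, run ancIBD, and plot the count of segments over 12 cM against their total length for all pairs. Unbroken sharing gives a few segments spanning nearly everything, whereas siblings' gaps leave more pieces covering about three quarters.

Let agreeing checks overrule k0, and otherwise report first degree, type unresolved. Sisters occupy one generation and mother and daughter two, with direction left open unless other evidence, such as relatives, settles it. Finally, test the tree against everyone's sharing and inspect runs of homozygosity, since this derivation assumes no close inbreeding.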